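A mouse geneticist would naturally assume that a brown-fat deletion tool is confined to brown fat once heart, liver, muscle and a couple of brain regions test clear. Yet Ucp1-CreERT2 also switches on a reporter in a few choroid plexus cells, inside the brain's ventricles, which those tests never sample.

My other reading concerned QUMA-1, a dye for four-stranded RNA in human cells. In fixed malaria parasites it substantially reports DNA, probably because arrays at chromosome ends outshine the scarce RNA targets. The common thread seems to be that a list of things excluded is always finite. Go beyond it, and the target may get credit for something else.

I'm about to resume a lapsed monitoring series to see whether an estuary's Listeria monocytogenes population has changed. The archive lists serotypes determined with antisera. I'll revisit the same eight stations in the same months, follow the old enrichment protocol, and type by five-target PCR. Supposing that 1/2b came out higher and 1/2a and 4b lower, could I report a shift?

The band key is my supposedly selective tool, and estuary clones are what its validation may have missed. The archive measured antigens directly, whereas I would infer them. Strains once counted as 1/2a or 4b could now land under 1/2b, giving exactly that shift in an unchanged population.

There are known routes in surface water. Some 1/2a strains have lost lmo0737 and acquired LMOf2365_2059, and the 4b clone ST782 lacks LMOf2365_1900. Each ends up with just prs and LMOf2365_2059, the pattern I would have called 1/2b. The genes really are that way, so neither repeats nor in silico PCR can help. Core-genome clustering with serotyped references would work, but full O and H serology matches the archive best. I'll keep live cultures, serotype every isolate with that profile, and see whether a shift remains before reporting one.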